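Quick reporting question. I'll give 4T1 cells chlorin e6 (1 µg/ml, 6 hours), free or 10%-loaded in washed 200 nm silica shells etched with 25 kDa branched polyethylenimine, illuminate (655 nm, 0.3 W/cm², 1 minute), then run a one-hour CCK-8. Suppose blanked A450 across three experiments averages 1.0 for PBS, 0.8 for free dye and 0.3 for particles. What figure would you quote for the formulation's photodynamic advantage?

I'll follow a cell through the six hours before the light comes on. It meets 1 µg/ml chlorin e6, about 1.7 µM, which is ordinarily well tolerated in the dark. At 10% loading, it also meets only about 10 µg/ml of particles, a low dose of silica. The polymer gives me more pause, because 25 kDa branched polyethylenimine damages membranes and mitochondria, and some stays on the shells after washing.

If I allow roughly 10 to 20% of particle mass as retained polymer, the cell sees 1 to 2 µg/ml, mostly bound to silica. Halving viability over a few hours generally takes something like ten or more µg/ml of free polymer. Dark toxicity might therefore contribute a few points, but it is unlikely to approach the 50-point gap. At this dose, I expect the positive charge mainly to help the cell take up more dye.

Next the cell receives 18 J/cm² over one minute. Medium and silica absorb little of that, so heating is slight, while the dye generates singlet oxygen immediately. During the following hour, the cell reduces the CCK-8 reagent according to its remaining metabolic capacity. An injured cell might later recover or die, so I would describe this as early metabolic viability. Both groups are read on the same schedule, so the comparison holds.

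I would quote a 50-percentage-point advantage: CCK-8 viability after illumination was 30% with particles versus 80% with free dye, at matched chlorin e6. That is 70% versus 20% inhibition, or 3.5 times the effect under these conditions, although it is not a potency ratio, which would need dose-response curves. Unilluminated particle wells would document the dark contribution for the report, but I would not expect them to change the figure much.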